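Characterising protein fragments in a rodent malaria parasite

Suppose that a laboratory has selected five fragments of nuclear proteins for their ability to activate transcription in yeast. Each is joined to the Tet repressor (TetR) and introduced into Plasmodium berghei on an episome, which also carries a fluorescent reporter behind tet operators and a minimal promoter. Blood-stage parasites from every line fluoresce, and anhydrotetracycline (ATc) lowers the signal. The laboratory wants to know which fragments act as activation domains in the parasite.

Declaring all five active could give inert fragments credit for the work of TetR, which can drive such a reporter in P. berghei by itself. ATc releases TetR and the fragment together, so repression cannot distinguish their contributions. Nearly all the signal could be baseline, and neither repetition nor success in yeast excludes this. A fragment's activity is what it adds above TetR alone.

1. Construct a TetR-only line, on which the whole interpretation rests. Rebuild the candidates to match it, as single integrated copies with identical locus, promoters and reporter, because episome numbers differ among parasites. A scrambled fragment is no substitute, since it may itself activate.
2. Add wild type to measure autofluorescence, a fusion line without operators to test operator dependence, and a constitutive reporter to provide a scale.
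3. Verify that the TetR proteins accumulate to comparable levels.
4. Measure all lines at one stage, with and without ATc. Flow cytometry of schizonts gated on DNA content is suitable.
5. Take the mean untreated fluorescence of the fusion (F), TetR-only (T) and wild type (W). Fold activation is (F − W) / (T − W), and a value of one means that the fragment adds nothing. When T is very close to W, report F − T.
6. Test F against T over independent experiments. A significant excess supports activity, whereas comparable values mean no detectable contribution. Without T, the contribution remains undetermined.
7. Present ATc repression separately, as a description of switch performance.

The evidence for TetR's own activity comes from one reporter design in P. berghei, and the mechanism is unknown. Its size must therefore be measured afresh with any other reporter or host.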